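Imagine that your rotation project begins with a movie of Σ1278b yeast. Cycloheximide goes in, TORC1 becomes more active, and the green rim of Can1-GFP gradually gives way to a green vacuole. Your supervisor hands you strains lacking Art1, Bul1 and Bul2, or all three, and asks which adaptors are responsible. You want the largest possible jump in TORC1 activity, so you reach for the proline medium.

Grow those cells on ammonium instead, with no arginine, lysine or histidine. Use 10 mM ammonium sulfate, then compare the strains after three hours in 50 µg/mL cycloheximide. TORC1 activity still rises, and you should find that endocytosis needs Bul1/2. Those three amino acids are Can1 substrates and could bring Art1 into play. Why abandon proline? Because there the drug internalises Can1 even in the triple mutant, hiding your answer. Evidence for this is sparse, so pilot both media. If you must keep proline, make ammonium your stimulus and delete YPT6 to prevent recycling.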